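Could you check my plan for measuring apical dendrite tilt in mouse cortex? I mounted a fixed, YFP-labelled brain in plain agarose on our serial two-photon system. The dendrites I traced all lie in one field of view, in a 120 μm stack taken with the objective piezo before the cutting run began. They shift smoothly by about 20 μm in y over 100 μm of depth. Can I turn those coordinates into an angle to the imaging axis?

Yes, you can use the coordinates directly. False tilt becomes a concern when a structure is followed across many physical cuts or independently stitched planes. Small offsets can then accumulate and shear the volume, and you need a reference such as embedded spherical beads to separate that from anatomy. Your dendrites come from a single optical stack in one field. No blade passed between those planes and nothing was stitched, so neither source of offset applies.

Convert your traces to microns using the usual pixel and depth calibration, including any refractive index correction your objective needs. For each reasonably straight dendrite, fit y against z and take the arctangent of the slope. Your example gives arctan(20/100), or about 11° in the y–z plane. Do the same for x. If the two slopes are a and b, the total angle to the imaging axis is arctan√(a² + b²).

Report the angles and their spread, stating the reference axis. There is no need to re-embed the brain or estimate plane offsets.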